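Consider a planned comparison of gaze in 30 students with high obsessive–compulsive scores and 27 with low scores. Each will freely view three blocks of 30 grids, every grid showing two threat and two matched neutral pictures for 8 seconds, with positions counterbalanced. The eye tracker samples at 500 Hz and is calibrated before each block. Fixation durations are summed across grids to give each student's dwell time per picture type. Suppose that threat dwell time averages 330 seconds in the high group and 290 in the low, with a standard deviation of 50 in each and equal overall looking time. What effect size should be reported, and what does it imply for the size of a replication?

The time budget is a useful first check. Ninety grids at 8 seconds give each student 720 seconds, of which roughly 600 to 650 might remain as picture fixations after blinks and saccades. Threat totals of 330 and 290 seconds are each around half of that, so neither group is near a ceiling. With equal overall looking time, the 40-second gap reflects how gaze is allocated.

Gaze does vary erratically from grid to grid, so could the totals be mostly noise? If a student's threat dwell varies with a standard deviation of roughly 2 seconds per grid, independent fluctuations over 90 grids add up to about 19 seconds. That is a variance of 360 against the observed 2,500, implying a reliability of roughly 0.85. For noise to supply even half the variance, it would need to reach about 3.7 seconds per grid, which means nearly all-or-nothing looking at random. In any case, that noise is already included in your standard deviation of 50.

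The larger uncertainty comes from having 57 students. The standardized difference is 40 divided by 50, with a standard error of about 0.28, so its direction is much better established than its size.

Report Cohen's d = 0.80 (Hedges' g = 0.79), with a 95% confidence interval of approximately 0.26 to 1.34, as the difference between your high and low scorers. A replication with the same task and selection criteria needs about 26 students per group for 80% power, or 34 per group for 90%, at a two-sided alpha of 0.05 if the true effect is 0.8. Given the interval, it would be prudent to allow for a smaller effect: about 45 per group gives 80% power at 0.6, and 64 per group does so at 0.5.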